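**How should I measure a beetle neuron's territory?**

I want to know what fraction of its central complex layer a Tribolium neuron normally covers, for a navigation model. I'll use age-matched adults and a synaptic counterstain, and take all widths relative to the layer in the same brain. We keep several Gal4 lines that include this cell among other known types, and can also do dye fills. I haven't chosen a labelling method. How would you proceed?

**Best answer**

Most people would fret about fixation shrinkage, but your within-brain ratio takes care of uniform shrinkage.

Think instead about whether the label is present while the structure is being built. Anything expressed then can influence the product, and it will do so in every specimen. In yeast, a tagged fragment used to follow prion aggregates can erase a mutation's effect on their size, possibly by recruiting chaperones. It takes strains without the tracer to reveal the difference.

For you, the potential participant is the Gal4 driver. In Drosophila, a split-GAL4 line can apparently cut short the arbors it displays. The evidence is thin, toxicity is just a candidate cause, and beetles would need checking. If it happened, a neuron spanning the layer could enter your model as a local one.

I would use two independent routes from the outset, since plenty of beautiful cells from one line won't establish normal extent. Label single cells with your most convenient driver, and check whether its other known types are shorter than in other lines. Then find the target with an unrelated driver, or fill it in wild-type adults. Identify it by soma, tract and other arbors, never by width. Model partial coverage if both routes agree, and full coverage if the independent one shows it.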